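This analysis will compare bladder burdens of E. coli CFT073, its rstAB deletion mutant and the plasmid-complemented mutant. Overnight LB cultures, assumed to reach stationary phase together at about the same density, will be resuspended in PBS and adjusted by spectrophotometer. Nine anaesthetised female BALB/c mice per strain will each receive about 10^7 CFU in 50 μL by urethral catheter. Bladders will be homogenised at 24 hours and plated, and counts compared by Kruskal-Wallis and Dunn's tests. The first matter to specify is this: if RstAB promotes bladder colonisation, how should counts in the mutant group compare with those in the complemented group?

The final count reflects the viable bacteria instilled, plus their growth, minus those voided, killed or not recovered. At the start, matching optical density should give similar viable doses from comparable stationary cultures. Small differences in cell size or viability are unlikely to create the severalfold or larger gap that this design can detect, and plating the inocula would confirm the dose.

In the bladder, bacteria attach, invade and multiply, or are washed out. A general growth defect could lower mutant counts without any specific role in colonisation. Equal overnight densities argue against a severe defect, although they do not establish equal growth rates. RstAB is a nonessential regulator, so major general impairment is unlikely, and slower growth would in any case affect the explanation of a deficit without reversing it. Growth curves in LB and urine would address that distinction.

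The complemented strain may also lose its plasmid without selection. Erasing the rescue would require extensive early loss or a heavy plasmid burden, whereas over 24 hours partial rescue is the more plausible consequence. Homogenisation then recovers both attached and intracellular bacteria, and plating without antibiotic counts all three strains on equal terms.

If RstAB promotes colonisation, the mutant group should therefore have lower CFU per bladder than the complemented group, whose counts should approach those of wild-type CFT073, though perhaps not fully. Dunn's mutant-versus-complemented comparison tests that rescue, with the mutant expected to have the lower mean rank.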